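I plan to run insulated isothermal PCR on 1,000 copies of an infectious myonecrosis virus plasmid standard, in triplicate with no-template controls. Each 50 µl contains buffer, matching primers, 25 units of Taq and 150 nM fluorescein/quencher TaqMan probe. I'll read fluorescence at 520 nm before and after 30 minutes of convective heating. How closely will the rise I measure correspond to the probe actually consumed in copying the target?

The obvious reading is that the rise tracks probe consumption closely. Taq cleaves probe bound to the strand it is copying, and each cleavage frees one fluorescein from its quencher. You have 7.5 pmol of probe per tube, and at 150 nM fluorescence should increase approximately linearly with the amount cut.

That would fail if much of the probe became fluorescent without target copying, for example through heat damage or stray cleavage by the generous 25 units of Taq. However, these probes routinely withstand longer PCR programmes than 30 minutes, and Taq's nuclease strongly prefers probe paired with a template. Your no-template tubes receive the same heat and enzyme, so they will measure this background. Intact probe also brightens when hybridised, but by the endpoint much of it should have been cut, and the reannealing amplicon strands compete with what remains. Fluorescein's response to temperature is handled by taking both readings at the same temperature.

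The straightforward reading holds. Expect the controls to stay near their starting values and the plasmid tubes to rise clearly. After you subtract the mean control change, that rise is a good proportional measure of probe consumed in copying the target. The starting signal comes from incomplete quenching, so a doubling does not correspond to any fixed fraction cleaved. To express the rise in picomoles, compare it with the same amount of probe fully digested by nuclease and read in the same buffer.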